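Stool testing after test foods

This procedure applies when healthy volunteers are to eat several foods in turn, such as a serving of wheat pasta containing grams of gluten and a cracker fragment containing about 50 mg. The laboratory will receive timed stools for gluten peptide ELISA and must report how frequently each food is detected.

1. Schedule the cracker first, and never accept negative stools as proof of clearance. With 2 g in capsules, peptides occasionally return at about a week, after days of absence, at levels typical of a new 50 mg dose. Allow for this with pasta too.
2. Provide otherwise gluten-free meals and test urine, to help reveal stray exposure.
3. Homogenise each stool and assay at least two portions, because peptides may be unevenly spread.
4. Date positives from every earlier food. Start with the provisional capsule windows of 0.5 to 3 days for 50 mg and 0.5 to 8 days for 2 g.
5. Enter "indeterminate, possible carryover" when a food's only positives share an earlier food's window. Either could be responsible, so give rates treating these as detected and then undetected.
6. Omit the later food for some volunteers and test all their stools through its window, since timing with food may differ. If none is positive, keep the schedule and step 5. If a fresh aliquot confirms a positive, review the diet and try a longer interval, initially a fortnight after pasta.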